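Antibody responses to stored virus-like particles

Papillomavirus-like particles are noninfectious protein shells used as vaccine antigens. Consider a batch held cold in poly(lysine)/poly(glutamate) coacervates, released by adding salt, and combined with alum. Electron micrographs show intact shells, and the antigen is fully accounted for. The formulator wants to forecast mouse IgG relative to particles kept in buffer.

The working forecast is reduced IgG. Particle integrity says little about the accompanying polypeptides, which may coat epitopes or crowd antigen off the alum. Treat them as a likely hindrance, although polycations act as adjuvants elsewhere. Even unheated, fully infectious parvovirus can lose immunogenicity through such processing, though the evidence is slim and its extension to other shells is tentative. To check, immunize with released particles, buffer-kept particles, and buffer-kept particles in release solution. Keep antigen and alum equal, and compare geometric mean titers against native particles.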